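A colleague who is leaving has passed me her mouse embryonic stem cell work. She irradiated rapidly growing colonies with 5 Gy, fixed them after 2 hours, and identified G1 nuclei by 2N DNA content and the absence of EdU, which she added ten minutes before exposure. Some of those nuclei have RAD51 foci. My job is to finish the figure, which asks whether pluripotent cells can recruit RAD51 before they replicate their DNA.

Where were these nuclei two hours earlier? G1 is short in these cells, so many could be daughters of cells irradiated in G2/M. Her EdU would have missed those mothers, and sham subtraction won't remove inherited radiation damage.

I need to stop division for the whole interval. I'll compare nocodazole with vehicle in both sham and irradiated colonies, treating continuously from 1 hour before exposure to fixation. Starting at 50 ng/mL, I'll find the lowest dose at which shams collect mitoses without anaphases or telophases.

With EdU present throughout, I'll exclude labeled, mitotic and 4N cells, then score about 200 G1 nuclei per set, three times over, subtracting matched shams. The block will leave few G1 cells, so I'll need extra fields. I'll also check RPA and confirm that S/G2 RAD51 foci survive the drug.

If G1 foci persist, recruitment there is plausible. If they vanish, they probably arrived through division, and a partial loss suggests both. The precedent is only one fibroblast line, so this comparison has to decide it for stem cells.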